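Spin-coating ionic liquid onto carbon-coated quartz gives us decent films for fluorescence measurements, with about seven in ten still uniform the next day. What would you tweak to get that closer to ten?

I'd first try a brief plasma treatment of the carbon just before spinning. Overnight failures are most likely dewetting, and carbon's wettability drifts as it collects airborne contamination. Start with 5 to 10 seconds of low-power air or oxygen plasma and coat within ten minutes. It etches carbon and can alter quenching, so check a blank and a reference film. If the surface chemistry must stay unchanged, use freshly deposited carbon with a fixed delay instead.

Look at the failed films under a microscope to choose the next tweak:

- Holes with a central speck indicate dust. Pass the solution through a 0.2 µm PTFE filter and blow off the substrate with nitrogen, including before carbon coating.
- Widespread haze or droplets, especially on humid days, suggest water uptake. Use dry solvent, spin under nitrogen if possible, and store in a desiccator.
- Retreat from edges or scratches suggests damaged carbon. Handle by one corner and cover the whole substrate before spinning. Ionic liquid may also creep under thin evaporated carbon and lift it. That's uncertain on quartz, but if the carbon has pulled back too, try a thinner liquid film.

Keep your spin settings, and compare about ten treated films with ten untreated ones across two or three days, since seven in ten can become nine by luck. If failures persist on intact carbon, try a somewhat thicker film, provided the absorbance at the excitation wavelength stays below about 0.1. Otherwise, measuring on the day of coating or making 50 percent extra may be the cheapest fix.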